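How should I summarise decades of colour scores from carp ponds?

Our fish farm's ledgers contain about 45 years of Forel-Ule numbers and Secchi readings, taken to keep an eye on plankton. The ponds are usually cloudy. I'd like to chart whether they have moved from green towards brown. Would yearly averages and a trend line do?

Best answer: Old Forel-Ule series can lack classes 12-21 for years, even in cloudy water. The sparse evidence is coastal, so test your ponds by counting each year's cloudy samples and how many reach 12.

If high classes run throughout, draw your line. A long absence might reflect greener water or a seldom-used upper colour set, so the line could mistake changed practice for browning. In that case, search for equipment records. If they don't settle it, chart the trend with and without those years and call it unresolved.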